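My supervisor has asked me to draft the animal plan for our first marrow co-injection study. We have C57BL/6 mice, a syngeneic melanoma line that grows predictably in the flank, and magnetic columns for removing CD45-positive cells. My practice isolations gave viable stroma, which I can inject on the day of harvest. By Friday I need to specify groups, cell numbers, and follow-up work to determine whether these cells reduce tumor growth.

I should build the study around 10⁵ stromal cells mixed with 10⁶ melanoma cells. My instinct was to match the numbers and escalate, but that could bury the effect. Inhibition can be obvious at one per ten, faint at one per one, and gone at two per one. Nobody has established why.

First, I will use simple CD45 depletion and leave culture for later. With tumor cells fixed, I will assign about twelve mice each to ratios of 0, 0.1, 1, and 2, plus 0.03 if space allows, since 0.1 may not be optimal. I will weigh tumors around day 14 and repeat the winning ratio in a separate experiment. This pattern comes from one laboratory and others have mixed findings, so the series is my own test of it.

If a high dose does nothing, I must look at 0.1 before redesigning anything. Using fewer melanoma cells would push the ratio the wrong way. Nor will I add stroma because little remains after a few days, as its action seems to come early.

Next, I will check specificity with matching numbers of CD45-positive cells or tumor-derived fibroblasts, which I expect to be inactive. Once a dose works, I can compare CD31-positive and CD31-negative fractions. I expect the activity in the latter, especially among cells also negative for CD105.

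Then I will count Ly6G-positive cells in the tumors. They tend to rise with suppression and seem necessary for it, whereas T cells seem dispensable. Removing Ly6G-positive cells can itself reduce growth, so I need four groups, crossing depleting or isotype antibody with the presence or absence of stroma.

Finally, I will tie any null to the doses tested. My design cannot distinguish ratio from absolute stromal number or speak to established tumors. Expanded cells, another tissue source, or another tumor would need a new titration.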